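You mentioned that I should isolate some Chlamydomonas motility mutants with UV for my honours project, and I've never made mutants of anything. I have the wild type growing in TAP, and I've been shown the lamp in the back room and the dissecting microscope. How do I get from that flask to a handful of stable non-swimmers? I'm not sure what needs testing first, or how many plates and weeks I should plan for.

You'll irradiate cells, enrich for those that can't swim upward, and screen single colonies. Allow eight weeks and about 60 TAP plates, plus ten 96-well plates. First check that your wild type swims well, streak it out, and grow a vigorous single colony to about 2 million cells per mL.

Spend the next week or so on a kill curve. Have someone confirm that the lamp is germicidal (254 nm) and show you the shielding, and cover your eyes and skin. Spread about 500 cells per plate and expose duplicates, lids off, for 0, 15, 30, 60, 120 and 240 seconds at a fixed distance. Wrap them in foil overnight, because light reverses UV damage, then grow them in light at about 25 °C for a week. Choose the exposure leaving 10 to 30% alive.

For the real run, treat six plates of about a million cells each. After the dark night, wash each into its own tube of TAP and grow for three or four days, unshaken and lit from above. Swimmers stay up while non-swimmers settle, so remove the upper liquid, refill, and repeat two or three times over a week. Plate dilutions of the sediment, aiming for 100 colonies per plate.

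Pick about 100 colonies per tube into wells of TAP, favouring small, heaped ones. After two or three days, use the dissecting microscope to look for tight pellets with nothing swimming above them. Always include wild type, and judge only in liquid, since even normal cells often lack flagella on agar. If you find nothing, enrich for longer and pick again.

Restreak candidates twice and retest, then use 400× phase contrast to distinguish missing, short and paralysed flagella. Set aside clumps trapped in the mother wall, which are common impostors. Keep one mutant per tube, since others may be siblings, and maintain them on slants, as liquid culture can favour revertants.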